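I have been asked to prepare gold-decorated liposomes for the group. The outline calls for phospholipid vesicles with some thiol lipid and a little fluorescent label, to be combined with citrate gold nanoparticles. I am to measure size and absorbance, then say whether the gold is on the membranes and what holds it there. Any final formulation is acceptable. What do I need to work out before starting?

The membrane's charge matters most. Citrate gold is negative, and some negative liposomes repel it even with thiols present. DOPC with 10% DPSH and 2% anionic fluorescent lipid leaves 12 nm gold free, and DPSH's own phosphate adds to the repulsion. I should plan on making my vesicles positive.

The direct way is to extrude 63% DOPC, 25% cationic DOTAP, 10% DPSH and 2% fluorescent lipid by mass through 100 nm pores in 10 mM Tris. I then add 100 µL at 3 mg/mL to 220 µL of gold, at about 1 mM gold atoms, and stir at 350 rpm for 2 h at room temperature.

If a positive product were unwelcome, I would take DOTAP-free vesicles at 9 mg/mL and add 1 M HCl until their zeta potential turned positive. I would feed 100 µL into 220 µL of gold in 50 µL portions, 3 min apart, stir for 2 h and dialyze overnight against 1 L of 10 mM Tris at 6 °C. Gold alone aggregates at that acidity, about pH 2.3, and light scattering is the main evidence that this route attaches it.

Should the group want other lipids or another gold size, I will first mix a small unmodified batch for 2 h and keep plain mixing if it passes my checks.

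Those checks start with dynamic light scattering of the mixture and both components. The main peak can fool me by growing without attachment, so I will use the Z-average. For 12 nm gold I want about 15–45 nm more than bare vesicles, polydispersity near or below 0.2 and no free-gold peak, followed by a plasmon red shift.

Gold–sulfur bonds are the probable anchor, but DOTAP could hold the particles electrostatically. I cannot write "covalent" without a thiol-free comparison.

Since a positive product is acceptable, I will order DOTAP and make batches with and without thiol.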